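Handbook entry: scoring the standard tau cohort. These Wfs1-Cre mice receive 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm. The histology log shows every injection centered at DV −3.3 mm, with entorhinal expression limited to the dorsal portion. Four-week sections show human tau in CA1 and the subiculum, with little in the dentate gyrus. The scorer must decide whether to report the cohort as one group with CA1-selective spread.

A hasty prediction from the driver alone would miss the dentate spread and weaker CA1 labeling that follow ventral injections, around DV −3.7 mm. Here every placement is confirmed as dorsal, so the usual reading applies.

1. Analyze the mice as one group, because they share a placement.
2. Count tau-positive somata per unit area in CA1 and the dentate, because selectivity is a comparison between subfields.
3. Report CA1 minus dentate density for each mouse, and describe the pattern as CA1-selective, because it matches the projection of dorsal Wfs1 neurons.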